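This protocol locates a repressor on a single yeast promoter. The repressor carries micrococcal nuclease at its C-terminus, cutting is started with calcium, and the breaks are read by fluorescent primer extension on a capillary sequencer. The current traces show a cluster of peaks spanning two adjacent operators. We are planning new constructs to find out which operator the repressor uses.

1. Retain the roughly 33-residue linker, epitope included. Whatever the readout, the nuclease is anchored at the protein's terminus, which may be far from the operator. Trimming can change little on a floppy tail, or eliminate cutting from a distant anchor.
2. Inspect both termini and consider tagging the other, because anchor position appears to influence the pattern more than linker length does.
3. Run any short version beside the long one and confirm calcium-dependent cutting. Evidence comes from few proteins, and some tolerate short linkers.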